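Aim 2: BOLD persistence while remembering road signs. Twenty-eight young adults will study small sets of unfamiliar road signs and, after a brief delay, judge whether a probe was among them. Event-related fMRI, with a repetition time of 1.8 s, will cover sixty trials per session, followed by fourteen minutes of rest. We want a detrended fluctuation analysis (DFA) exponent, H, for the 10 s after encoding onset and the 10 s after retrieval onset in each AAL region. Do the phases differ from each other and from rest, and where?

Each phase's exponent has to come from short segments joined together. In this kind of experiment, joining phase-locked segments generally raises H above that of the intact task run, while segmenting and shuffling rest lowers its H slightly. Together these changes remove most of the task-rest gap. A contrast with an intact run would therefore mix processing with cognition, so all three conditions will be spliced.

1. We will average preprocessed BOLD within each AAL region.
2. We will cut 10 s from every encoding onset and join the sixty segments in order, giving about 400 points. Retrieval will be treated identically.
3. We will cut an equal length of rest into nonoverlapping 10 s segments, shuffle them and join them.
4. For each series, we will subtract the mean and take the cumulative sum. We will divide this into windows of s points, working from both ends, remove a quadratic from each window, and calculate the root-mean-square residual, F(s).
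5. We will average F(s) across sessions for each region and condition. H will be the slope of log F(s) against log s, fitted over the same small scales throughout.
6. We will model condition with regions as random effects and also inspect regional profiles, because local effects can be much larger than global ones.

We expect H to be slightly lower overall in encoding than in retrieval. A small global difference from rest will not be taken to mean that every region resembles rest. Shuffled rest differs from the task segments in order and gaps, so that contrast may retain some processing bias.

The report will give encoding versus retrieval and each phase versus shuffled rest, globally and by region. We will describe these as differences between conditions, without claiming altered fractal dynamics, and will exclude intact-run exponents from all three contrasts.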